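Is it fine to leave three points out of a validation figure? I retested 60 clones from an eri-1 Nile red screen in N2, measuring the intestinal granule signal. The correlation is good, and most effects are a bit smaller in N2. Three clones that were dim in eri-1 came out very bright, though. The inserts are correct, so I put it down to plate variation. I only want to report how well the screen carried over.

Keep them in. Weaker silencing and selection bias explain your smaller effects, and noise can nudge a small effect across zero, but that hardly explains dim becoming very bright. A few real reversals can hide within a good correlation.

An eri-1 worm differs in where RNAi works, notably in neurons, as well as in how much product remains. Either might change the sign, although neither explanation is established, and batch effects or eri-1 physiology could contribute.

Regrow the three clones and test stage-matched strains on the same day, with pgp-2 or glo-3 to verify dimming in both. Express each effect as log2 of its ratio to that strain's empty vector. If the two-sided confidence intervals land on opposite sides of zero, report the clone as reversed, separately from retained, weakened and unresolved hits.

Look at the dim worms too, since stunted or damaged animals may take up dye differently. Then titrate each clone with empty-vector bacteria in eri-1. Brightening at lower doses points to knockdown depth. If that never happens, try gut-restricted versus neuronal RNAi. Don't exempt gut-specific genes, and hold off on regulator labels until you have checked an allele.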